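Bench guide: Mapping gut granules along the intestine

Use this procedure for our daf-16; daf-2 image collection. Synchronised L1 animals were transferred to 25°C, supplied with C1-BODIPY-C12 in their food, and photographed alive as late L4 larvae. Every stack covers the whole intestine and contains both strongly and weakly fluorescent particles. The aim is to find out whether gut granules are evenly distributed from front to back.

Most people would start by thresholding the strongest particles and calling them gut granules, and that is correct here. It becomes misleading in newly formed daf-2 dauers, whose bright particles are mostly lipid droplets. These animals, however, are L4 larvae, as loss of daf-16 prevents the dauer arrest that daf-2 causes at 25°C.

1. Subtract background uniformly, so that diffuse fluorescence does not join adjacent particles.

2. Set one threshold above the weak population and inspect the masks. At this stage, doing so retains granules and leaves out faintly labelled droplets.

3. Locate each particle's centre in three dimensions, to avoid counting it in several slices.

4. Trace the intestine and divide its length into ten equal segments, so that worms of different sizes can be aligned.

5. Divide each segment's count by its volume, because the intestine varies in width.

6. Average the profiles across worms and plot their spread, giving each animal equal weight. Label the plot as gut granule density in late L4 larvae.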